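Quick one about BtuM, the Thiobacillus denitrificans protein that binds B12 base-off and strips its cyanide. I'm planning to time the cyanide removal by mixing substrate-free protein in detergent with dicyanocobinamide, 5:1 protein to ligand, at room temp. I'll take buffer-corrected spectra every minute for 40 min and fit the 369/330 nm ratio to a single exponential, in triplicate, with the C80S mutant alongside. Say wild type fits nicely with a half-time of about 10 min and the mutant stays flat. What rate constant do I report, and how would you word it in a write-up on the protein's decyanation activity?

The arithmetic is ln 2 divided by 10 minutes, and your 40 minutes cover four half-times, enough to define the plateau reasonably well.

Cobinamide could in principle behave differently from B12, since it lacks the nucleotide tail and carries a second cyanide. But BtuM binds B12 base-off, so the missing base would not be coordinating cobalt anyway, and the same cysteine can reach the same corrin centre. The flat C80S trace supports that shared chemistry and argues against spontaneous change in buffer. The analogue is a reasonable model, provided you name it as the substrate.

An absorbance ratio is not strictly linear in conversion when its denominator changes. A 50% change at 330 nm could shift the apparent rate by roughly a third, so check it against a fit of the 369 nm absorbance from the same spectra. Binding could also contribute to the timing, which matters if you claim a rate for the chemical step. With protein in fivefold excess, an apparent single-turnover constant is appropriate.

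Report k_obs ≈ 0.07 min⁻¹, or about 1.2 × 10⁻³ s⁻¹, with the spread of your three fits. I would write: "Under single-turnover conditions in detergent at room temperature (5:1 protein to ligand), BtuM decyanated dicyanocobinamide with an apparent first-order rate constant of approximately 0.07 min⁻¹ (half-time about 10 min), as monitored by A369/A330. C80S showed no detectable change over 40 min, consistent with a requirement for Cys80." Include the absolute concentrations, and avoid presenting the value as kcat or as the rate for cyanocobalamin.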